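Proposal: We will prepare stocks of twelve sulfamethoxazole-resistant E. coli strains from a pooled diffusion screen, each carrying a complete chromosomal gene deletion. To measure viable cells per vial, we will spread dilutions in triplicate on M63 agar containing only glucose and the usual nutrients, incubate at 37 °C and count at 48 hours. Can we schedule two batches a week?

Review: Losing resistance during storage is the obvious concern, but a fully deleted gene cannot simply mutate back.

The fixed counting time interested me more, since a cutoff suited to quick performers misclassifies slow ones. Some cancer cell lines given an inhibitor of the enzyme MTAP, for example, look resistant on day six, when a quicker line already responds, yet prove highly sensitive by day twelve. Likewise, these mutants can take a week to appear inside a sulfonamide zone, making an empty zone at 48 hours inconclusive.

That lag, however, requires the drug, which continues to partly inhibit them. Your counting agar contains none, and such mutants grow normally without it. Count at 48 hours, average the triplicates and book two batches a week as proposed.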